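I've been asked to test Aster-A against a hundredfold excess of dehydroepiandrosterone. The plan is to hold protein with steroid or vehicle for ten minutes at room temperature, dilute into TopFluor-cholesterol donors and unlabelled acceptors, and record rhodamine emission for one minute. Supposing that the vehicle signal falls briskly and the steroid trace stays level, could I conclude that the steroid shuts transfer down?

Protein dying on the bench wouldn't explain it, as the vehicle sample waits just as long.

What bothers me is that binding is set up in one environment and judged immediately after a move to another. Occupancy reached in plain buffer needn't survive the arrival of something else that can hold the ligand.

Here the newcomer is lipid, which probably takes the steroid off the protein. Pretreated Aster gives an S-shaped trace, with a flat stretch that lengthens with dose and then rapid transfer. My minute could lie wholly within that stretch, and I'd be calling a delay a shutdown.

I could therefore claim only that transfer starts late. To measure sustained inhibition, I'll incubate steroid with the liposomes for two minutes and add Aster last, which all but eliminates the delay. I'll run the original order beside it at matched concentrations, reading every ten seconds for ten minutes, or longer if anything is still flat or accelerating. I expect incomplete inhibition from both.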